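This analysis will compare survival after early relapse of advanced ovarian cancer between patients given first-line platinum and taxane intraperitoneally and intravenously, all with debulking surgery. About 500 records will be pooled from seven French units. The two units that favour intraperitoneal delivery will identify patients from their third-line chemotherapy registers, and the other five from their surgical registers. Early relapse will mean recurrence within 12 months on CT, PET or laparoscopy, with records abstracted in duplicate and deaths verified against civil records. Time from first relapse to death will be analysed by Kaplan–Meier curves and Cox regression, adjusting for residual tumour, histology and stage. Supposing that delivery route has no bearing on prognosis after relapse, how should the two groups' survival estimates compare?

I start with what Kaplan–Meier and Cox methods were built for: cohorts followed from a defined starting point, in which any death after that point could be recorded. Here the clock starts at first relapse, so I need to ask whether someone who died soon afterwards could appear in either group.

In the five units using surgical registers, she could, because she was listed before relapsing. In the two using third-line registers, she appears only if she survived second-line treatment and remained fit enough to start another. Those units supply a disproportionate share of the intraperitoneal patients, whose time from relapse to third-line treatment is therefore guaranteed survival.

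How large is that effect? I'd roughly put that interval at six to twelve months, against a median survival after early relapse of perhaps one to two years. A substantial fraction never reach third-line treatment, and they are mostly those who die soonest. Missing a few durable second-line responders would offset this only slightly. Duplicate abstraction, verified deaths and adjustment for stage, histology and residual tumour cannot restore patients who were never listed.

I also wonder about genuine differences between hospitals, since route is tied to centre. These could shift the estimate either way, but I'd expect them to be smaller than the effect of omitting early deaths.

So even if route has no bearing on prognosis, I expect the intraperitoneal group to appear to survive longer, probably by months, with an artificially flat early curve and a hazard ratio below one. I would identify patients from surgical or first-line records in all seven units. Failing that, I'd restrict both groups to patients who began third-line treatment and start the clock there, or use delayed entry at that date, accepting that this answers a narrower question.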